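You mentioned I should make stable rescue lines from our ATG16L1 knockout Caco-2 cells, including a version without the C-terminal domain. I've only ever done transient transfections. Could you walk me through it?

I'd use lentivirus and keep antibiotic-selected pools, since Caco-2 cells transfect poorly and clones vary. Allow about a month, and get biosafety approval first.

1. Prepare full-length, truncated and empty vectors with a marker your knockout doesn't already carry. Keep roughly residues 1 to 336 in the truncation, preserving the WIPI2 and FIP200 binding sites. Avoid deleting individual WD40 repeats, since a broken propeller can block lipidation altogether. Tag the N-terminus, and silently mutate the guide site if Cas9 persists.
2. Run a kill curve, trying 2 to 20 µg/mL puromycin.
3. Transfect a 10 cm dish of HEK293T cells with 4 µg vector, 3 µg psPAX2 and 1 µg pMD2.G. Collect medium at 48 and 72 hours, filter at 0.45 µm and freeze aliquots.
4. Infect Caco-2 cells at 30 to 40% confluence overnight, using several virus dilutions and 8 µg/mL polybrene.
5. Start selection at 48 hours, continuing until uninfected controls die. Keep pools with about 30% survival, which favours single integrations.
6. Blot for near-parental expression, using an antibody that recognises the N-terminal region. Freeze early vials and maintain selection.
7. Check LC3-II. Full-length should respond to two hours of starvation with 100 nM bafilomycin. The truncation may slow ordinary autophagy, though not in every system, so check it at one, three and six hours too, and compare untreated p62. Only full-length should respond to an hour of 100 µM monensin with VPS34 inhibited.

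If infection is poor, spin at 800 g for an hour with virus. Without virus facilities, use piggyBac, which needs only transfection and selection.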